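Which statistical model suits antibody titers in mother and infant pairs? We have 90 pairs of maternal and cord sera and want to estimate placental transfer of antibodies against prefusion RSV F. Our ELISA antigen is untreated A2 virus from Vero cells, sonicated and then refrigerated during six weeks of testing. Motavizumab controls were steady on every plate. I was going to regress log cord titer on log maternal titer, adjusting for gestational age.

These titers arise from antibodies binding whichever form of F is present on the day of the assay. On unfixed A2, F refolds irreversibly. Sonicated stocks can start with little prefusion F, and almost none remains after three days at 4 °C. Motavizumab binds both forms, so your controls would stay steady. You have probably missed the prefusion-specific antibodies, which no regression can restore. Repair the antigen first.

1. Set up a sandwich ELISA with a capture antibody that blocks neither AM22 nor motavizumab. Titrate your antigen beside stabilized prefusion protein. For each detector, choose an absorbance in the linear range and multiply the standard concentration giving it by the sample dilution factor giving it. Divide the AM22 result by the motavizumab result to obtain the relative prefusion level.

2. Use that ratio to time a new harvest, starting around 60 hours after infection. Scrape and clarify cold, omit sonication, and measure at once. Unfixed material must be used that day.

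3. For six weeks of work, fix the harvest while fresh, since fixation cannot rescue old stock. Test a formaldehyde series and an untreated control for 12–24 hours at room temperature. Center the series near 0.05%. Expect continued decay at about 0.01% or less, and little binding by either antibody at about 0.3% or more.

4. Take the middle of the range that retains both a high ratio and total F. Record whether your percentages mean formaldehyde or formalin. Dialyze into 550 mM sodium chloride, because low salt may trigger refolding, and store aliquots at −80 °C. Verify inactivation separately.

5. Compare fresh, aged and fixed aliquots across the testing period. If AM22 detects the standard, losing only its sample signal indicates refolding. Losing both signals suggests overfixation, lost antigen or failed capture.

These figures have a narrow evidence base, so trust your own series. Then retest the pairs and fit your model, remembering that whole particles also detect antibodies against other viral epitopes.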